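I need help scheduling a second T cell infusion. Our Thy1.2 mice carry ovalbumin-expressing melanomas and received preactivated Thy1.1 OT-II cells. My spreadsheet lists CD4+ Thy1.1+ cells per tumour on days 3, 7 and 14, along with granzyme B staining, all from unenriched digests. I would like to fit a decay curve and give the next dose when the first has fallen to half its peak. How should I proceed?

Reopen the cytometry files before fitting anything. Within a week, activated tumour-specific donors can include a large CD4-negative population with stronger killing and less cytokine co-production. Your spreadsheet treats those cells as gone, which could prompt premature redosing.

Gate live singlets on Thy1.1, using an uninfused tumour-bearing control, and only afterwards divide them by CD4. Total donors equal your existing count divided by (1 − f), where f is the CD4-negative fraction measured in each unstimulated sample. Recalculate granzyme B frequencies across all donors too. Fit your curve to the totals, provided they still decline.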